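Dear colleague,

A quick reader assumes that mouse fibroblasts immortalised with large T, a protein that inhibits the damage regulator p53, can't switch on p53's targets. Under severe, sustained DNA damage they can, probably because p53 is still there and enough escapes restraint.

Likewise, plant cells given a hormone-responsive luciferase plasmid aren't dark before the hormone arrives. They express it anyway, and after an overnight rest most of the induction is hidden, probably by enzyme already made. Both supposed blanks contain something active. Now consider your proposal.

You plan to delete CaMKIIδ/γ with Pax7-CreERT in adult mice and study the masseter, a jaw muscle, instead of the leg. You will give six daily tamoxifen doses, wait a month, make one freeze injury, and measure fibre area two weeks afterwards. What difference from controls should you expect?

Your knockout is another unmeasured blank, and whatever survives in it can still act. Like p53, the kinase may be present though written off. Like the luciferase, it would date from before the experiment, although here the gene is gone, so the stock can be diluted for good. I would expect little difference, even if CaMKII matters.

Preliminary work indicates that quiescent satellite cells can hold CaMKII for three months or more after tamoxifen, so a longer pause is no guarantee. I can only suspect this of the jaw, so blot freshly isolated cells. If protein remains, use your first injury to make them divide, and allow full repair, starting with eight weeks. Confirm loss in myoblasts from a separate cohort, then reinjure the same site and measure fibres 14 days later.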